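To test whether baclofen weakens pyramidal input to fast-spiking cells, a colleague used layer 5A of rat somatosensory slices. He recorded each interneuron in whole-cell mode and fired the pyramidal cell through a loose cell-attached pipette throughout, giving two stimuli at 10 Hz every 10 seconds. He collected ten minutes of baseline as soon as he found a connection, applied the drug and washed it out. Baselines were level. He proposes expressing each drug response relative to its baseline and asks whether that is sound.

His analysis is sound. Early baselines mislead at this connection when the pyramidal cell is held in whole-cell mode, because dialysis appears to raise release over the first 20–30 minutes, and the growth can conceal inhibition. His pyramidal cells were stimulated through a loose cell-attached pipette. Their membranes stayed intact and they were never dialysed. He has no reason to add a half-hour wait or to replace partners, and can proceed as usual.

1. Confirm that each stimulus produced one presynaptic spike. Discard sweeps with missed spikes so that they are not counted as release failures.

2. Check the interneuron's membrane potential and access resistance, rejecting recordings in which access changed by more than 15%.

3. Measure both EPSPs in every accepted sweep, allowing for any remaining decay of the first when measuring the second. Keep true transmission failures in the averages.

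4. Plot first EPSP amplitudes in five-sweep bins. Use the level ten-minute baseline, which provides up to 60 sweeps, and an equally long window once baclofen has equilibrated. Apply the same window rule to every pair.

5. Calculate percentage inhibition for each pair as 100 × (1 − mean drug EPSP1 / mean baseline EPSP1).

6. In both windows, calculate the failure fraction and the paired-pulse ratio, which is mean EPSP2 divided by mean EPSP1. More failures and a higher ratio would support reduced release, although these measures alone do not prove where the drug acts.

7. Measure the washout in the same way. Recovery towards baseline supports a reversible drug effect over deterioration of the recording.

8. Report the mean inhibition with a confidence interval, using connections as the observations and accounting for any that share an animal. State the recording configuration of both cells.

The baseline he has already collected is the right reference for the drug response.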